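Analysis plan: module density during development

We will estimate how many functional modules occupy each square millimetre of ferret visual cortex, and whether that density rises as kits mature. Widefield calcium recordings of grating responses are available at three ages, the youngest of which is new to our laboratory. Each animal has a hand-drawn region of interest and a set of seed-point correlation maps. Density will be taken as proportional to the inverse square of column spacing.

Spacings will be validated before conversion to density, because a wavelet fit can return a believable wavelength without columns, apparently by fitting the region's edges. We will fill each animal's region with a constant correlation and repeat the identical fit. If the pipeline subtracts the mean, we will substitute a smooth, nonperiodic decay with matched noise. Within each age, we will compare real and null wavelengths by a paired test, reporting both and the confidence interval of their difference. Only ages showing repeating patches and departing from their nulls will receive a density. Elsewhere, spacing will be reported as not established.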